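When a nicotinic receptor gives little or no current in Xenopus oocytes with RIC-3, pooling candidate accessory proteins risks hiding one that works. Brugia malayi ACR-16, a homomeric nematode receptor, is silent with RIC-3 alone and gives small, noisy currents when either NRA-2 or EMC-6 is added. Pools containing those same helpers give less current, or none. Even the supposed partners NRA-2 and NRA-4 give less together than NRA-2 does. A failed pool therefore does not rule out its members.

The cause is unknown. An incomplete set of helpers may disturb their normal function, or the extra cRNA may compete for translation. Adding candidates singly makes sense either way.

**What to do**

1. In one oocyte batch, compare receptor plus RIC-3 alone, with each candidate, and with the pool. Record them on the same day, beside a proven related receptor.
2. For a filarial ACR-16, include separate groups for NRA-2, EMC-6 and NRA-4; NRA-2 is the best supported. Workable conditions are the C. elegans versions of these three, 12.5 ng of each cRNA in 50 nL, and 100 µM acetylcholine on day two.
3. Compare again on day three. Some weaker relatives reach only half to three-quarters of their day-three current by day two, but don't count on waiting to rescue a silent receptor.
4. Confirm the best group in another batch. To separate interference from RNA load, match total RNA with an unrelated cRNA. If all test groups are silent, you have learned nothing about pooling, and pairs are the first thing to try.

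Even the best single helper leaves B. malayi ACR-16 too weak to characterize. If your currents stay tiny or absent, swap in the intracellular loop of a well-expressing relative and screen again. The Ascaris suum loop makes this receptor detectable with RIC-3 alone and raises its current with NRA-2 severalfold, though very variably. Pools still reduce it. Treat chimera pharmacology as approximate, and check for shifts by comparing the reciprocal chimera with its well-expressing parent.

**Limits**

Combinations are sometimes essential: the nematode levamisole receptor needs UNC-50 and UNC-74 together with RIC-3. In some ACR-16 receptors that already work, adding NRA-2 plus NRA-4 raises current about 1.5- to 2-fold over RIC-3 alone. Whether pools hide rescue in other silent receptors, with a species' own helpers, or at lower RNA doses is not established, so compare there too.

Test each candidate singly as well as pooled before rejecting it, and keep a pool only if it matches or beats the best single addition.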